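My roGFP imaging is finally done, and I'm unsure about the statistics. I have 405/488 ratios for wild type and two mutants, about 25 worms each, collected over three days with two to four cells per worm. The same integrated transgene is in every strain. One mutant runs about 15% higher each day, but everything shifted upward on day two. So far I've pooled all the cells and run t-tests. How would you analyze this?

I'd use one value per worm and fit genotype and day together. Cells from the same animal aren't independent, so pooling them overstates your sample size, while ignoring day adds noise. A shared shift like day two's is common in ratio imaging and is easily handled, provided each strain was imaged each day.

- Subtract background in each channel, calculate each cell's ratio, take the log and average within each worm. Logs suit this because instrument shifts tend to be multiplicative.
- Fit a linear model with day as a categorical factor. In R, that is lm(log_ratio ~ genotype + factor(day)).
- Compare each mutant with wild type using Dunnett's correction, available in emmeans. Exponentiate the estimates and 95% confidence intervals to report percentage differences.
- Inspect the residuals and check for a genotype by day interaction. Your consistent 15% suggests there will be little.

A mixed model on individual cells, with a random intercept for each uniquely identified worm, should give nearly the same answer. It is the better choice if you sampled different cell types, because you can include cell identity.

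If each strain came from a single plate per day, worms also share plate effects. In that case, run the same model on the nine strain by day means. It has less power, but tests more directly whether the effect repeats across independent cultures. If that result is borderline, a further planned set of days will help more than extra worms per day.

For the figure, show each worm as a point colored by day, with daily means overlaid, and state the numbers of cells, worms and days. You can normalize to same-day wild type for display, but don't test against controls fixed at one.

Finally, compare raw intensities between strains. Even the same transgene can be dimmer in a mutant, letting 405 nm autofluorescence inflate the ratio. Imaging nontransgenic animals of each genotype at the same settings will show whether that matters.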